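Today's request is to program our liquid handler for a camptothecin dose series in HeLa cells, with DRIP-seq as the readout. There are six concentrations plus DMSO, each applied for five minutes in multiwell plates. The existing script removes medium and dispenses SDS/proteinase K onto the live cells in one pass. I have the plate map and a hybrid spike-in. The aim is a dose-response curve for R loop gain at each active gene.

That single pass could distort every curve. Higher doses trap more topoisomerase I, and SDS converts the trapped complexes into lasting nicks. Hybrids beside nicks seem to come apart during extraction, so losses could grow with dose and mimic a plateau. Robotic consistency won't help, and neither will deeper sequencing or a spike-in added afterward.

The script needs a pause for religation. I'll have it remove drug at five minutes, wash with warm PBS, dispense fresh medium, and hold at 37°C for 15 minutes. Only then will it drain the wells and add room-temperature lysis buffer, ready for scraping. Every well, DMSO included, must have the same drug-free time, which I'll log with the exposure.

This timing has support only at selected loci, so I can't assume it works across the genome. Before making libraries, I'll compare paused and unpaused harvests by qPCR. I'll also check clearance of Top1 complexes at the top dose by SDS/KCl precipitation. If they persist, I'll extend the hold only as far as necessary, since hybrids may fade meanwhile.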